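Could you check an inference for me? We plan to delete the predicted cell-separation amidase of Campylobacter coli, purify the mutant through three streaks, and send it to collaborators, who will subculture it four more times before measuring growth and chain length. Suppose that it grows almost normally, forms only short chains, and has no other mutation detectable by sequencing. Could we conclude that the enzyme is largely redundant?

Your collaborators will be examining distant descendants of the cells that first lost the gene. Whenever a population has had time to adjust to an injury, mild symptoms have two possible explanations: the injury was slight, or the population has partly recovered. A single late observation cannot distinguish them.

Your plan allows at least seven passages for recovery. Any that occurs would make the enzyme seem less important, pushing you towards precisely the conclusion you propose.

There is a specific reason to suspect this. The corresponding Campylobacter jejuni mutant can grow much better and lose its longest chains within about five passages, with no suppressor showing in its genome sequence. The mechanism is unexplained, and the evidence is qualitative and limited to that species. Still, your result would support only a mild defect in a passaged strain with no detected secondary mutations, whose initial defect may have been greater.

To say more, measure severity before shipping. Freeze several independent mutants at first isolation, keeping the smallest colonies too, and record plate growth and chain lengths at once. Take them and the parent through at least seven passages, then have early and late stocks compared side by side with minimal regrowth. If they match, the passaged cultures are reasonable to use for those traits. If the early ones are worse, report both states and judge the enzyme by the earliest.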